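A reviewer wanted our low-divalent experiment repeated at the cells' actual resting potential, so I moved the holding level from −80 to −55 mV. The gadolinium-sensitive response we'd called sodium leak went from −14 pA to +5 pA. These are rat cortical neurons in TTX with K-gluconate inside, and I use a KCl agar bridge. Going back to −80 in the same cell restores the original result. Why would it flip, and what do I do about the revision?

Low divalents probably recruit both sodium leak and a voltage-dependent outward current that outweighs it at −55, and gadolinium blocks both. Your two points interpolate to a reversal near −62 mV, which sodium leak alone can't produce.

Run steps from −100 to −40 in normal and low divalents, with and without gadolinium. Measure the gadolinium-sensitive response at −100, where contamination should be minimal, checking that current divided by voltage plateaus there. If so, multiply by 0.55 to estimate leak at −55, assuming reversal at 0 mV. This could err either way, since gadolinium isn't selective and NALCN may lose conductance with hyperpolarization. Look for decay during the steps, and confirm the inward component by replacing sodium with NMDG.

The outward current's identity is uncertain, so repeat with cesium inside and 10 mM TEA outside, keeping chloride constant. If the response at −55 turns inward, that points to potassium. Otherwise, change internal chloride and see whether the reversal follows.

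In the revision, report both voltages, add the leak estimate with its assumptions, and drop any claim that the net response depolarizes resting cells unless current clamp supports it.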